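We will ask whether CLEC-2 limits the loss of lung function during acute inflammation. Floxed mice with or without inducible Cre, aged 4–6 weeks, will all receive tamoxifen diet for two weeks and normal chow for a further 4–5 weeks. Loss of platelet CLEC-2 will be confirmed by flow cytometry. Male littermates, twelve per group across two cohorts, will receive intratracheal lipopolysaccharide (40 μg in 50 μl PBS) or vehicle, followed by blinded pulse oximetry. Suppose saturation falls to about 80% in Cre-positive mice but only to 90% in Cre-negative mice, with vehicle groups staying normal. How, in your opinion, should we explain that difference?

My first thought is that tamoxifen can dampen inflammation, and some effect might linger. But both genotypes receive the same diet, followed by four to five weeks of washout, which is many drug half-lives. To create a ten-point saturation gap, any residue would have to be potent and act very differently between littermates. It could slightly shift the severity in both groups, but I can't see it producing this difference.

I also wonder about Cre itself, since activated Cre can damage dividing cells, including marrow. That toxicity is usually transient, though, and the recovery period allows neutrophils and platelets to turn over several times. Normal saturation in Cre-positive vehicle mice also argues against substantial pre-existing lung disease. Inducing deletion after weaning largely avoids the developmental lung and lymphatic defects of lifelong deficiency.

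So I would explain the difference as a real consequence of losing CLEC-2, which normally limits the impairment of oxygenation during acute lung inflammation. Platelet CLEC-2, probably engaging podoplanin, is the likeliest mediator, although confirming platelet loss doesn't exclude a contribution from other cells in which the Cre is active. Oximetry alone won't tell me whether the protection comes from less inflammation, leak or bleeding.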